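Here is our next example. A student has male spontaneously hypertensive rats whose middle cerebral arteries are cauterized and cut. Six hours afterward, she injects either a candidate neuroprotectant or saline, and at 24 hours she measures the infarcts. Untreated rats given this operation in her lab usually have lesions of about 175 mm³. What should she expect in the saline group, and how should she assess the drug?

Six hours in this strain should make you pause. Reopening the artery that late can push infarcts roughly 50 percent past the permanent value, even though release at two to four hours merely matches it. Reports conflict, so anyone reopening late should check against their own permanent group. But look at her surgery. The vessel has been cut, and all that happens at six hours is an injection. No blood returns through that artery. She should expect about 175 mm³ and compare the drug group with concurrent saline controls, exactly as usual.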